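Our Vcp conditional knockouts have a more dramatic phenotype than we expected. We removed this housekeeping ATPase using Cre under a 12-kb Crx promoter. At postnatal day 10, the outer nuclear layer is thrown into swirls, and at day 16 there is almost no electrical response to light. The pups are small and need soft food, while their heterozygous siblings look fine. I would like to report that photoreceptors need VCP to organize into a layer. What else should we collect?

A conditional knockout shows the effects of deletion in every tissue where Cre has acted, and your transgene also acts in the pigment epithelium and parts of the brain. Losing an essential protein there could account for the swirls and poor growth. Healthy heterozygotes do not exclude this, because their remaining allele protects those tissues too.

Repeat the deletion with the 219-kb BAC-Crx-Cre before making the claim. Confirm the construct with the supplier, and use a tdTomato reporter to check that it labels photoreceptors and spares the pigment epithelium. Look at bipolar cells as well. Stain knockout sections for VCP, then compare them with Cre-negative flox/flox siblings by histology and electron microscopy on day 9. Follow with electroretinograms around day 15 and histology around day 17.

If VCP is gone but the layer is orderly, drop the layering claim and report whatever persists, such as failed outer segments. That outcome would not prove the pigment epithelium caused the swirls, since the drivers may also differ in timing or efficiency.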